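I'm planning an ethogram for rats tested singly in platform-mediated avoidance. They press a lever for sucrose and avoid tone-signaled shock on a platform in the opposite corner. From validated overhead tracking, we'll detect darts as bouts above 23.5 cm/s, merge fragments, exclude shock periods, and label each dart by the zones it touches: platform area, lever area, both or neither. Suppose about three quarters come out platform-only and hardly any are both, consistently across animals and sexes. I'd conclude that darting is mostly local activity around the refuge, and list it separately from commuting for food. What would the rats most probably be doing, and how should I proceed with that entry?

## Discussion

The label describes where a rat was while it exceeded 23.5 cm/s, so I first want to know how much of a journey that captures. Assuming a standard operant chamber about 30 cm across, the trip from lever to platform is only around a body length or a little more. A burst lasting a quarter of a second at 30 cm/s covers about 8 cm. To earn a label of both, the rat must stay above threshold from one zone into the other, although it has to slow or stop at the lever. A rat that backs off the lever, turns, accelerates and hops onto the platform could easily be fast only near the end. The platform area is probably also the larger zone, so it would collect more of these short bursts.

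Merging fragments repairs brief dips in speed, but it won't restore a slow approach or a pause to press. Validated tracking makes jitter unlikely, and excluding shocks removes the direct shock reactions. Consistency across animals and sexes doesn't settle things, since they all share the same geometry and threshold. Truly local darting is possible, but a platform barely big enough for the rat offers little room to run.

So I think the rats are most probably shuttling between food and refuge, venturing out to press or collect sucrose and dashing back, with your detector catching only the fast portion at the platform end. Some bursts may be quick departures instead. I'm moderately confident of that reading, and much surer that the zone labels alone can't establish local activity.

Hold off on the separate entry. Extend each dart to the full trajectory a few seconds either side, aligned with lever presses and tones, and check a sample on video. Classify by the origin and destination of the whole excursion, recording darting as a speed modifier of commuting where appropriate. Reserve a local refuge category for excursions that really stay by the platform.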